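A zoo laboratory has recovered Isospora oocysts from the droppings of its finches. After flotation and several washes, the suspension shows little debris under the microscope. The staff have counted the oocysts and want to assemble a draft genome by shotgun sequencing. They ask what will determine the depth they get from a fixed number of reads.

Reads sample all the DNA extracted. With parasite nuclear mass N, organellar mass O and foreign mass F, depth is proportional to N/(N + O + F). Even after cleaning, F can overwhelm everything else. Sporulation only quadruples N, whereas F probably keeps decaying for weeks. In Eimeria, waiting can improve depth by tens of times while O stays minor.

Therefore, agitate the oocysts in 2% potassium dichromate at about 21°C for roughly five weeks before washing and extracting. This extrapolates from limited Eimeria evidence, so measure nuclear copies per nanogram by weekly qPCR and extract at the plateau.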